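Dear colleague,

What does a sensible cutoff cost? People sequencing single nuclei usually discard those rich in mitochondrial RNA as preparation damage. In a tumor with dying regions, that can remove many real cancer cells, and those regions vanish from the analysis.

Fly geneticists pay too when they seek mutants by the size of a PCR band. A line can give a normal band yet make no detectable protein, possibly because of a tiny regulatory lesion elsewhere. Both screens decide beforehand how a true case must look, and lose those that look otherwise. Now consider your project.

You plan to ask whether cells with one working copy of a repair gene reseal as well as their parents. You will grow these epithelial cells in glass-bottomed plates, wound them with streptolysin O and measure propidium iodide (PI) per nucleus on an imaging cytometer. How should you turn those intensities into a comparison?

You too must define a true case, here a cell that failed to reseal. Draw the line in the valley between dim and bright, and weakly stained cells will be missed like the tumor nuclei, then certified normal like the flies. You might wrongly decide that one copy suffices.

This can happen in fibroblast flow cytometry, though laboratories disagree, so for your instrument it is only a suspicion. Check whether the dim peak moves right of the no-toxin peak or an intermediate group appears. Put your threshold at the 99th percentile of each line's live no-toxin cells and leave it there. Rescoring cannot recover slow cells that have already caught up, so also try 50–300 ng/ml toxin with only one to two minutes of warm repair, then chill and add PI. Make sure that the lines are equally wounded without calcium, and compare them where the parents first begin to fail.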